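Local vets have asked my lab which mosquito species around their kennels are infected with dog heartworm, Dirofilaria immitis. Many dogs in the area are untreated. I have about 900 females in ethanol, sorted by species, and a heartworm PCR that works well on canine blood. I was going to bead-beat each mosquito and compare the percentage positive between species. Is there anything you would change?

Yes, I would keep the abdomens out of the extraction. Any mosquito that bites a dog with circulating microfilariae can swallow them, whether or not they can develop in it. Whole-body PCR could thus put a species first simply because it likes dogs.

Wild tsetse surveys face the same problem. Trypanosome DNA from a meal reportedly survives up to eight days in the abdomen and only 24 hours in the head. A head-and-proboscis extract avoids most of that residue while detecting Sodalis, T. vivax, T. congolense and a surprising amount of T. brucei. Those timings are preliminary even for tsetse, so do not assume them for mosquitoes. The principle suits heartworm, however, because its infective larvae migrate to the head and mouthparts.

Sever each head with its proboscis, changing blades between specimens, and keep the remainder separately. Extract the heads, run your assay, confirm negatives with a mosquito gene and sequence several positives. Test paired abdomens from a subset, reading abdomen-only signals as either residue or developing larvae.

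Compare species by head positivity. It misses early infections, and confirming infective larvae requires dissection.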